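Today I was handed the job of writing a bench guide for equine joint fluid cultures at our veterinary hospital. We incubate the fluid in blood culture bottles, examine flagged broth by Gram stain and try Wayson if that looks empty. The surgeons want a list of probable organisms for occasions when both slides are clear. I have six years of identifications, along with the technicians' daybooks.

My instinct is to copy our commonest isolates, but those may be precisely the ones we always see. In adult human blood, yeasts, mostly Candida albicans, can supply about half of the twice-missed organisms despite being uncommon overall. I cannot assume that for horses.

I will therefore sort each group's daybook entries into seen on Gram (G), seen only on Wayson (W) and never seen (M). W/(W+M) tells me what Wayson recovers, and M/(G+W+M) tells me what escapes altogether. My list will follow each group's share of the never-seen isolates.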